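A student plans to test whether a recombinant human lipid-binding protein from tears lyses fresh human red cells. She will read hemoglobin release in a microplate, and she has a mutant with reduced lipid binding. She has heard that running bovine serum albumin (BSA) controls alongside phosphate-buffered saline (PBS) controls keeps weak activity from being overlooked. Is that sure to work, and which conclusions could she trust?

**1. Is adding the BSA control sure to give the right answer?**

No. Its advantage over using PBS alone has not been established. It is worth running because a microplate assay has reportedly shown human cells lysing in plain PBS, implying less lysis with BSA. If her protein suppressed background while causing lysis, it could equal PBS and be dismissed. Yet albumin might conceal damage that other proteins do not, and then a harmless protein would look active against BSA. A gap between the controls cannot tell her which is the true zero.

**2. Are there outcomes she can trust from the first plate?**

Yes. She can use 5 × 10^7 cells in 100 µL with 1 µM protein for 1.5 h at 37°C, alongside PBS, BSA, mutant, time-zero and full-lysis wells. With no recognized BSA concentration to follow, she starts at her protein's molarity in its buffer.

If PBS and BSA agree and remain near time zero, either is a valid zero. If they differ and her protein is clearly above both, it is hemolytic. A drop with the mutant supports real activity under either baseline, although a mutant with residual activity cannot define zero. If all her negative controls are high, she should check the buffer, cells and plates before interpreting anything.

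**3. What should she do if PBS exceeds BSA and her protein equals PBS or lies between them?**

She should repeat the plate with triplicate wells of an unrelated inert protein, or a completely inactive form of her own, at 1 µM. If it reduces background as much as BSA does, she takes the protein control as zero and measures activity from there. If it does not, she reports both baselines and runs a dose series with the mutant alongside. She then calls her protein hemolytic only if lysis goes up with concentration or comes down specifically with the mutation.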